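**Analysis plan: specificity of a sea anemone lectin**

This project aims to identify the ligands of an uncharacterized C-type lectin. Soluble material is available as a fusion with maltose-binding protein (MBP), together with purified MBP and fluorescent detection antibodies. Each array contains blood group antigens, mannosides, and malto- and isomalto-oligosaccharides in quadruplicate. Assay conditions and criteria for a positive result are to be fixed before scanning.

**Competitor.** Maltotriose will be used to keep MBP off the α-glucan spots. Maltose is the obvious candidate, but 10 mM can saturate the tag in solution and still leave maltodextrin signals that resemble lectin specificity. Maltotriose competes about six times as strongly.

**Assay.** Antibody-precomplexed fusion will stand for 15 minutes in TBS, pH 7.4, containing calcium, 0.1% BSA and 10 mM maltotriose, and the mixture will go onto the array. All three washes will contain 1 mM maltotriose, with 0.01% Tween-20 in the first two. Slides will be spun dry.

**Validation.** The block is untested in TBS, so we will run MBP with and without maltotriose, matching molarity and detection, after confirming that the antibody recognizes ligand-bound MBP. Competitor must abolish its maltodextrin signals, particularly on long chains. Otherwise, we will repeat with less protein or more maltotriose in the washes.

**Interpretation.** A ligand must be positive on all four spots and negative with blocked MBP. Because maltotriose may inhibit glucose-recognizing lectins, any conclusion that α-glucans are not bound will await a differently tagged construct.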